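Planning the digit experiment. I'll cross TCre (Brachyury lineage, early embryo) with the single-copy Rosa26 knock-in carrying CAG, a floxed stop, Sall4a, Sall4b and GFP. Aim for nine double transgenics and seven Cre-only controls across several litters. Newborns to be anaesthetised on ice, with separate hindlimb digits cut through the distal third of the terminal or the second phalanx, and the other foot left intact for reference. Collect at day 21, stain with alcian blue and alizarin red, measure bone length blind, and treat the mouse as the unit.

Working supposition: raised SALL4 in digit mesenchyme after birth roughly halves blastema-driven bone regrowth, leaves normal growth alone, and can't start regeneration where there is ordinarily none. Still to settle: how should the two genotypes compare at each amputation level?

The obvious expectation is a difference only at the distal cut. Controls should regrow the terminal phalanx to nearly the intact length by day 21, and double transgenics should add about half as much new bone. Second-phalanx cuts should heal as stumps in both.

This would fail if a transgene activated in the early embryo no longer supplied extra SALL4 at birth. However, Cre only has to act once. Removal of the stop is permanent and inherited by descendant cells, and the TCre lineage includes the mesoderm that forms hindlimb mesenchyme. Expression then depends on CAG at Rosa26, which stays active after birth and is not prone to the silencing seen with multicopy random insertions. There is no good reason to expect it to lapse.

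The original prediction holds. After distal amputation, double transgenics should show roughly half the regrowth, with a smaller proportional deficit in total phalanx length because the stump remains. Neither genotype should regenerate from the second phalanx, and intact digits should match.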